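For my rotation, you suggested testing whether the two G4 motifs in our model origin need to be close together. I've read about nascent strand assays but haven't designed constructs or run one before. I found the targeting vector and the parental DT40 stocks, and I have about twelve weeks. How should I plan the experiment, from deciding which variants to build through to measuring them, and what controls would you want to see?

I'd build five constructs: the unchanged origin, three with 50, 150 and 300 bp of GC-matched, G4-free spacer between the motifs, and a negative control with both motifs disrupted. If possible, add a same-length replacement of the intervening sequence to separate sequence from spacing.

Allow three weeks for cloning, four for targeting and screening, and five for measurements. Keep two or three independent, sequenced, single-copy clones each, and practice on parental cells meanwhile.

Start with about 100 million growing cells per prep, isolate 0.5 to 1.5 kb strands, phosphorylate, digest with lambda exonuclease, and run qPCR. Include an endogenous origin, an origin-free region, genomic standards and an aliquot treated with RNase before digestion.

Keep an insert-specific amplicon a fixed distance (say 330 bp) past the last motif along the G-rich strand, because moving it away from the start site lowers signal by itself. Spacers between the motifs preserve that distance, so one pair serves every construct. Also measure outside the first motif and farther downstream, in case initiation shifts.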